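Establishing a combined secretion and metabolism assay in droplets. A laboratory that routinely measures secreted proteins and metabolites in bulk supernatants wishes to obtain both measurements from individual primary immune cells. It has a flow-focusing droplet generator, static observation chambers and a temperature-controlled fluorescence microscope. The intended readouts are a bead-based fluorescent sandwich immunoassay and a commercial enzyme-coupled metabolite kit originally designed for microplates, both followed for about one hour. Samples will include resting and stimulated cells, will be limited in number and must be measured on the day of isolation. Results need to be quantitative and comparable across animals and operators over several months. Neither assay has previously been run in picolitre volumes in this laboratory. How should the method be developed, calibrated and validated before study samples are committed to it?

Develop each assay separately in cell-free droplets, combine them, and then validate with cells. The metabolite kit is the main risk, so test it first.

1. Fix the format. Start with 50 pL droplets, 0.1 to 0.3 cells per droplet and imaging every 5 to 10 minutes at 37 °C. Keep washed cells and reagents separate until encapsulation.
2. Adapt the kit. One femtomole in 50 pL gives 20 µM, so titrate enzymes and probe to cover the expected output. Mix blank and positive droplets to test leakage, particularly with resorufin, and change probe or surfactant if necessary.
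3. Calibrate in droplets. Use six to eight concentrations in assay medium, establishing quantification limits, response time and the immunoassay's hook point.
4. Combine the assays. Cross low and high levels of both analytes, and confirm that the reagents preserve viability and secretion. Run the most activated cells with and without kit, tracking whole-droplet immunoassay fluorescence. Mouse B cells plus a lactate kit can destroy Alexa Fluor 647 signal, which cell-free standards miss; other combinations may be unaffected. Flag losses above the kit-free median plus three standard deviations as unmeasurable secretion, and report that fraction per condition, since exclusion biases results.
5. Validate biologically. Use a cell line, then resting, stimulated and inhibitor-treated primary cells. Compare mean rates with bulk supernatants and establish the maximum holding time.
6. Test reproducibility. Run split samples with two operators on at least three days, aiming for control recovery of 80 to 120% and CVs below 20%.

Then lock the protocol, reagent lots and analysis. Include daily controls, use empty droplets as internal blanks, and treat animals as replicates. If the chemistries prove incompatible, assay parallel aliquots, accepting the loss of single-cell pairing.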